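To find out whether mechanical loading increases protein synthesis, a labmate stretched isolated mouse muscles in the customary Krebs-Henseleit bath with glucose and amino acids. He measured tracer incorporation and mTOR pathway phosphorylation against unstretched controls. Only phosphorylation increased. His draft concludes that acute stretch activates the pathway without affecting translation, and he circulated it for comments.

The conclusion is premature, because the bath alone can produce this pattern. Supplemented Krebs-Henseleit buffer can sustain stretch signaling while leaving any change in synthesis undetectable. Good blots therefore cannot establish that these muscles were able to increase translation.

He should repeat a small experiment in high-glucose DMEM (25 mM) before adding replicates. After a 30-minute preincubation, he should apply intermittent 15% stretch for 90 minutes, refreshing the medium at 30-minute intervals. The last change should contain 2.7 mM phenylalanine and 10 µCi/mL ³H-phenylalanine. Counts per mg of washed, acid-precipitated protein, divided by medium counts per nmol phenylalanine and by labeling hours, give the rate. His signaling controls must also be redone in DMEM.

Only a rise in incorporation validates the new conditions. Support for this advice is limited to extensor digitorum longus in one laboratory, so his pilot matters, and buffer may still allow a slight effect. For now, the draft can say only that no increase was detected in that buffer.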